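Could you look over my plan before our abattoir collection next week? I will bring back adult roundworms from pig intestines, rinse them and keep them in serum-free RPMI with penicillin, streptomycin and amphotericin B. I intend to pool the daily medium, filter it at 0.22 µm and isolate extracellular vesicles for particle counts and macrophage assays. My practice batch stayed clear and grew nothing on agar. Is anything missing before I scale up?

Counts and cytokine readings from this plan could credit the worms with the effects of mycoplasma. These bacteria have no wall for penicillin to attack, often tolerate streptomycin and are unaffected by your antifungal. They rarely cloud medium or show on routine agar, and they lack the lipopolysaccharide that endotoxin tests detect. They can pass your filter, join the vesicles and stimulate macrophages through TLR2. Nobody knows how large the bias is, so the first three steps matter most.

1. Wash the worms at 37 °C in 0.9% saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Give four 15-minute washes and then three one-hour washes, each in fresh solution.
2. Culture in serum-free RPMI with all four drugs at half strength, renewing them at each daily change. Ciprofloxacin provides the mycoplasma control, so do not assume gentamicin will do instead.
3. Test every harvest by mycoplasma PCR or enzymatic luminescence, and plate it too. Pool only those passing both. Your practice batch has unknown status until you run PCR on retained medium.
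4. Stop before the worms decline, which means about three days for Ascaris suum. Confirm similar vesicle activity across days before pooling routinely.
5. Isolate by size exclusion, ultracentrifugation or both. The choice matters little, and none reliably removes mycoplasma. Report counts as particles, since roughly half may not be vesicles.
6. Measure endotoxin in the final stock, and multiply by the fraction of well volume added to get the exposure. Include vesicle-only wells, vesicle-depleted fractions and processed worm-free medium.

The ciprofloxacin recommendation rests on limited experience in one species, and drug effects on vesicles are unsettled. For a new species or source, first compare mycoplasma status, motility and vesicle activity with and without it.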